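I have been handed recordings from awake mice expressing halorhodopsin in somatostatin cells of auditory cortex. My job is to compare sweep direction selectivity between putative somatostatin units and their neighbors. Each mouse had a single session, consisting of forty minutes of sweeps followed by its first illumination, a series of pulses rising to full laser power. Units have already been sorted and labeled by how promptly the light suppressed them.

Does the full-power series matter here? Strong interneuron silencing can wipe out sensory responses and leave cortex persistently bursty, compromising everything recorded afterward, including dark trials. That risk is unquantified and labs differ, so one checks by comparing light-off activity before and after exposure. Had the pulses preceded the sweeps, I would start there.

But every sweep was presented before that animal's first pulse, and no animal came back for another session. The light cannot have changed the responses I am analyzing. I can do the ordinary comparison.

For each unit, I will subtract the firing rate in the 200 ms before sound onset from the evoked rate and set negative responses to zero. With U and D as the upward and downward responses, I will calculate |U − D|/(U + D) at each sweep speed, leaving out cases where both are zero. After the usual checks on sorting and labels, I will compare the two groups, accounting for units that share a mouse. No new recordings are needed.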